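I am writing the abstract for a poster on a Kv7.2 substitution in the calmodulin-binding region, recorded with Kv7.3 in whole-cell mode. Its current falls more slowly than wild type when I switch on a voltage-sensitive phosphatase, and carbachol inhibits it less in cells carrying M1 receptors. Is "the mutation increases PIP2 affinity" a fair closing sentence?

For now, write "reduces sensitivity to PIP2 depletion." A mutant can withstand both treatments yet need more PIP2, possibly because lipid exchange slows. Few examples are known, so test yours.

Record absolute current density at +40 mV with and without the PIP2-producing kinase PIP5K, using matched channel DNA. Divide the mean with kinase by the mean without. If surface expression is normal, low basal current, a larger ratio than wild type and full rescue indicate lower apparent affinity. Healthy basal current and a smaller ratio support higher apparent affinity. Describe the kinetics separately.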